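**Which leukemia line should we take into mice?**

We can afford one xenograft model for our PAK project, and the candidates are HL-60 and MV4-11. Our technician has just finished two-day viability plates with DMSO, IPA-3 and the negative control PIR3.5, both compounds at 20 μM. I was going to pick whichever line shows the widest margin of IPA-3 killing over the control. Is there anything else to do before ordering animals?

**Best answer**

Hold the order, because that margin could pick your model for the wrong reason. PIR3.5 is inactive against PAK, but at your dose it can wipe out most of an HL-60 culture while IPA-3 leaves the majority alive. You could reject HL-60 without learning anything about its need for PAK.

Support for this is limited, so see for yourself. Titrate both compounds (5, 10 and 20 μM) beside DMSO for two days, at one density, in each candidate. Keep PIR3.5 as a comparator only where it resembles DMSO. Elsewhere, report its toxicity, drop the subtraction and draw no conclusion about how IPA-3 kills.

Your apparent winner might also just accumulate more drug. IPA-3 fluoresces, so run unstained cells through the cytometer an hour after dosing, using the 405 nm laser and 450 nm detector. Subtract the untreated mean and divide by cell diameter cubed to compare exposures.

Spend the mice on a line where an unrelated PAK inhibitor or knockdown reproduces the death at similar PAK suppression. Verify that suppression with phospho-PAK, because a partial knockdown can leave most activity intact.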